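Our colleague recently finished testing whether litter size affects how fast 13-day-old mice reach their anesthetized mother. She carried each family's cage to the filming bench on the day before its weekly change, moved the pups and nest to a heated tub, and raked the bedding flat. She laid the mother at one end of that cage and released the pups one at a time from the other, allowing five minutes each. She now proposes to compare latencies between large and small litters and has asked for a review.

Go ahead with the planned comparison, since the setup gives no reason to repeat the trials. The thing to check in this assay is what the pups were standing on. When 13-day-old mice are put in a washed cage with only clean bedding, most may freeze despite having their mother there. Their latencies then crowd the time limit and may say more about fear than about attachment. A test cage of that kind should get about 30 cc of soiled home bedding per 100 cc of clean bedding.

She, however, ran every trial in the family's own cage, nearly a week after its last change. Familiar odor already covered the floor, and raking helped spread it evenly. Adding soiled bedding would have supplied nothing that was missing, and slow arrivals cannot be blamed on an unfamiliar floor.

She can analyze the latencies in the ordinary way. Pups that did not reach the mother should stay in the data as censored at five minutes, and the model should account for pups sharing a litter. Her methods should state where testing took place and when the bedding was last changed.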